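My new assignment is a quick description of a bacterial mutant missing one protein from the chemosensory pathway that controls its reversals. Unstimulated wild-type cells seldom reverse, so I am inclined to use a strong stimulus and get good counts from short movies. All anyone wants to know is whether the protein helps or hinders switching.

Strong stimulation alone could mislead me. In Myxococcus xanthus, removing one inhibitory domain gives extra reversals at low input and almost none at high input, so a brake can pass for a necessary activator. That is a risk worth checking in my bacterium.

I'll film mutant, wild type and a pathway null with no stimulus, then at a quarter, half and all of the wild-type saturating level, making sure they still move. If the mutant leads wild type at first and then drops beneath it, I'll show the complete response and won't claim that the protein is a required activator.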